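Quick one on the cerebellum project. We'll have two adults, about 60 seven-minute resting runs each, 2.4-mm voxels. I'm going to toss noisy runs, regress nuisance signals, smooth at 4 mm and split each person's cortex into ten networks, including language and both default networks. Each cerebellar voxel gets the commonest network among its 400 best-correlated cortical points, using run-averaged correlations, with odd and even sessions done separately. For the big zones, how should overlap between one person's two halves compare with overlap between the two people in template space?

Your method is a vote among each voxel's 400 best cortical matches, so its stability depends on how noisy the correlations are and how far ahead the winner is. Sixty runs give about seven hours per person, or three and a half per half before exclusions. That is enough to steady the correlations despite the weaker cerebellar signal, and each person's own cortical networks supply the labels.

The vote does force a winner, so I'd ask whether mixed or poorly matched voxels could create misleadingly tidy zones. Near-ties and noise would flip between halves, lowering the within-person overlap. A mixed voxel with a consistent leader would replicate, but that is still a real preference, and the same rule applies in both comparisons. Blurring from 4 mm smoothing mostly affects borders, while the big zones extend for a centimetre or more. A label means strongest coupling, which is all this comparison needs.

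So overlap between one person's halves should be clearly higher than overlap between the two people. As a rough guess, I'd expect Dice values of 0.7 to 0.9 within a person and 0.3 to 0.6 between them. Both should show the same broad layout, with somatomotor zones in the anterior lobe and lobule VIII, and language and default zones around Crus I and II. Their exact positions and boundaries will differ, especially for language and the two default networks, and template alignment won't remove those individual differences.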